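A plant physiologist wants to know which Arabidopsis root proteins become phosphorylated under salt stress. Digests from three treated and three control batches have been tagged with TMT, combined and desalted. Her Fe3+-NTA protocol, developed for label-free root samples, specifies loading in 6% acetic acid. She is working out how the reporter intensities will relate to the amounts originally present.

The tags went on before enrichment, and tagged phosphopeptides can escape Fe3+-NTA or TiO2 in buffers that suit untagged ones. Each reporter intensity is proportional to starting amount times recovery. Pooled channels share that recovery, so it cancels from ratios even as weak sites disappear.

She should therefore load her Fe3+-NTA in aqueous 0.5% acetic acid, around pH 3, which improves retention, and determine recovery separately. It equals a TMT-labeled standard's signal when added before enrichment divided by its signal when added afterward. Support comes from human digests, so roots need this check.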